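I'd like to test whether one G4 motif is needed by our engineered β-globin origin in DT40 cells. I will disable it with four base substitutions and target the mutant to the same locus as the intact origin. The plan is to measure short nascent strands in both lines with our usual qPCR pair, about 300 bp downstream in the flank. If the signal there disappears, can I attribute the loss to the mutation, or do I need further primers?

Your usual pair will answer this. Shared primers mislead when a deletion brings the amplicon closer to the required G4 motifs, which can make a shortened β-globin origin in DT40 cells look about twice as strong. Your substitutions neither add nor remove DNA, so the amplicon stays where it was and a drop cannot come from altered spacing.

Calibrate the pair on genomic DNA from each line and compare the nascent strand signals as planned. If the mutant loses the signal, report that the signal at this site depends on the intact motif.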